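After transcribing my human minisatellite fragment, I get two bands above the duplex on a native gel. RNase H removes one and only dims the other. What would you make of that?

Both may be R-loops. If your repeat is G-rich, my first guess is that the band that dims has a G-quadruplex in its displaced strand, which can slow RNase H. It usually runs faster, while the slower, sensitive band may have a DNA:RNA quadruplex. Resistance varies with template and enzyme, and two species could run together, so check.

I would compare these on one gel:

- Digest for 15, 30 and 60 minutes at 37 °C with about 5 U of RNase H. If the band keeps fading, it is a slowly digested hybrid.
- Transcribe in lithium versus potassium. A resistant band favoured by potassium supports a quadruplex.
- Replace GTP with ITP plus GMP, which weakens hybrids and should remove both R-loops. Using 7-deaza-GTP plus GMP should remove only the DNA:RNA quadruplex band, provided RNA yield holds up.
- Run a quadruplex-only marker: DNA cooled slowly from 95 °C in 100 mM KCl and 40% PEG-200. R-loops should run above it.
- Follow RNase H with RNase A in low salt. If that clears the band, RNA was holding it together. If not, suspect leftover quadruplexes or repeats reannealed out of register.
- Add proteinase K if you haven't already, to exclude bound polymerase.

Run untranscribed DNA through the same incubations, because minisatellites can form slipped structures and heteroduplexes by themselves, especially after PCR. If the band appears there, gel-purify the duplex or use a fragment cut from plasmid.

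With a general stain, one band could also be free RNA, which end-labelled DNA would rule out. If the controls agree, count both bands in the undigested lane, since RNase H-sensitive signal alone would underestimate R-loops.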